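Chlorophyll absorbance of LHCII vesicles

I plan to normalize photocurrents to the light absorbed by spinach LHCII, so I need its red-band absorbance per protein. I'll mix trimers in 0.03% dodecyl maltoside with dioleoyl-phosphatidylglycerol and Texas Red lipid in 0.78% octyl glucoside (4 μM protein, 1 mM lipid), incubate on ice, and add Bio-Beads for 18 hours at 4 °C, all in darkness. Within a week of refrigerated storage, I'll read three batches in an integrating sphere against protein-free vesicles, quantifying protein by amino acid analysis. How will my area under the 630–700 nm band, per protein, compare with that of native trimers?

Detergent removal works best on proteins that keep their cofactors throughout, and LHCII holds its chlorophylls noncovalently. Octyl glucoside could loosen some, which Bio-Beads would then adsorb. However, 0.78% is only around its critical micelle concentration, lipid is present, and the mixture stays cold while the detergent is removed. A 10% deficit would require losing about four of each trimer's 42 chlorophylls, which is more than I would expect. Whole complexes lost to the beads do not matter, because you measure the recovered protein.

Anionic DOPG also lowers the surface pH, which could promote pheophytin formation. In ordinary buffer near pH 7.5, protein-bound chlorophyll should be well protected for a cold, dark week, and phosphatidylglycerol is itself a native stabilizer of the trimer.

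Optical distortion should be small too. The sphere handles most scattering, and small vesicles cause little absorption flattening. Texas Red has only a weak tail beyond 630 nm, which a dye-matched blank removes.

I would expect your area per protein to be close to that of native trimers, roughly within 10% and more likely slightly below than above. Packing in the membrane may shift or broaden the band and strongly quench fluorescence, but it largely conserves integrated absorption. Your measurement is suitable for the normalization.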